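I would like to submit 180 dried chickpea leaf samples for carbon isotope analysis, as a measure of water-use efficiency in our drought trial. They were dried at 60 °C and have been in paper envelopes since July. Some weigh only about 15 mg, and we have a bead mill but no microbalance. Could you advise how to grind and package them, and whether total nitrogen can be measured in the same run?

Your samples are fine, and 15 mg is plenty, since a run usually takes about 2 to 3 mg. Total nitrogen can be measured in the same run, so request δ13C, %C and %N, and mention that chickpea leaves are typically 3 to 5% nitrogen. As you have no microbalance, send powder and pay the lab to weigh it into tin capsules.

Redry the leaves overnight at 60 °C so they shatter easily. Put the leaflets, without stalks, in labelled 2 mL round-bottomed tubes with two 3 mm steel beads, and mill at 25 to 30 Hz for one to two minutes, until floury. Repeat briefly if flakes remain, but avoid long runs, which can add plastic from the tube and bias the carbon result. Practise on spare leaves first, and use clean beads for each sample.

Static and transfers cause most losses, so spin the powder down, lift the beads out with a magnet, and ship in the grinding tubes if the lab accepts them. Pack them in racks, bagged with silica gel, with a spreadsheet of IDs. Ask for duplicates on about one sample in ten to check your grinding.

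If you are shipping abroad, check the plant import paperwork first. Results will come back as δ13C, with less negative values generally indicating higher intrinsic water-use efficiency.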